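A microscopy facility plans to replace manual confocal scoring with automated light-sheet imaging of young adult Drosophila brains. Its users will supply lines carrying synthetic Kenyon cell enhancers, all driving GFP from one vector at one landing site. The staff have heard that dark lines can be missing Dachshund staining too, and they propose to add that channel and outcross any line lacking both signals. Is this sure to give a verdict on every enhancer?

No. Start from what the instrument records: GFP requires both a target cell and an enhancer working in it. Darkness alone cannot identify which is missing, on any microscope.

Dachshund provides a separate reading of the cells. Dark lines can indeed lack it while sister lines work, and co-staining with a positive control does reveal that. A missing marker, though, fits absent or altered cells as well as poor staining or low expression. Outcrossing is therefore a sensible attempt that might leave the question standing.

Add the channel, accept inactivity where the cells look normal, and hold double negatives as inconclusive while trying the cross.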